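When studying antigen transfer in the mouse thymus, it is usual to assume that an insulin-promoter ovalbumin (OVA) transgene is confined to mature medullary thymic epithelial cells (mTECs), so that any dendritic cell (DC) presenting OVA must have acquired it. In RIP-mOVA mice, however, ordinary RT-qPCR detects Ova transcripts in multiple medullary antigen-presenting subsets. The usual assumption does hold in RIP-OVAhi mice, where the same assay gives signal only in mature, MHC-II-high mTECs. Whether the broad signal extends to other primer pairs, colonies or transgenes isn't established.

A presentation assay does not reveal this difference. Mature mTECs and both conventional DC subsets, cDC1 and cDC2, from either line drive OT-I T-cell proliferation without added peptide. In RIP-OVAhi, the DCs lack detectable transcript, so their presentation supports transfer of this line's secreted OVA. In RIP-mOVA, which makes membrane-bound OVA, presentation cannot distinguish acquired antigen from antigen the DCs made themselves.

The broad RIP-mOVA signal may come from antisense transcripts, which do not encode OVA and which ordinary RT-qPCR does not distinguish from sense RNA. By in situ hybridization, sense Ova appears in sparse medullary cells, consistent with mature mTECs, but this does not exclude OVA expression by DCs and other cells. Either way, start by surveying sorted subsets in each line you use.

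1. Sort thymic DCs, mature mTECs and any other subset whose presentation you plan to interpret.
2. Run ordinary Ova RT-qPCR with no-reverse-transcriptase and nontransgenic controls. Measure an epithelial marker too, to detect mTEC carryover.
3. If only mature mTECs are positive, go on to presentation assays, with no need for strand testing. The approach is working when the negative controls are clean, mature mTECs are positive, and transcript-negative DCs still present OVA.
4. If DCs are positive beyond what carryover explains, first try strand-specific RT-qPCR for sense and antisense RNA, with a no-primer reverse transcription control. Check which cells express sense Ova by in situ hybridization alongside cell markers. Whether these tests settle the RIP-mOVA signal isn't established.

If your DCs present OVA without detectable transcript, conclude that they acquired it, though this alone does not identify its source. If they carry the transcript, withhold that claim until you have excluded sense expression in them, or change to a model that passes the check, such as RIP-OVAhi when a secreted antigen suits your question.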